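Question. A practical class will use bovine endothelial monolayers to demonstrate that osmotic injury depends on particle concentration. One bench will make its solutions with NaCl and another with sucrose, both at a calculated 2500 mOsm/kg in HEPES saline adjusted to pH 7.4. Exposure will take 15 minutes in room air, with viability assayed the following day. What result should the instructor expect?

Model answer. One might fear pH drift outside the incubator, but HEPES buffers without added carbon dioxide.

The demonstration treats two preparations as interchangeable because they match on one calculated number. Matching one property leaves all the others free to differ, and living systems may respond to those too. These solutions differ in viscosity and ionic strength, and perhaps in true osmolality. The benches may therefore disagree, and students could wrongly blame their technique.

The direction can't be deduced from osmotic theory. Despite salt's reputation, sucrose can leave the lower yield in adherent endothelial cells. Its cause is unproven and other laboratories get mixed results, so the instructor should regard this as a possibility and rehearse with the class's cells. Run both solutes at 500 mOsm/kg intervals up to 4000, calculating sucrose's contribution at molality m as m(1 + 0.095m) Osm/kg and confirming by osmometry. Have the class compare whole curves, and take as the shrinkage limit only a value tolerated in both.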